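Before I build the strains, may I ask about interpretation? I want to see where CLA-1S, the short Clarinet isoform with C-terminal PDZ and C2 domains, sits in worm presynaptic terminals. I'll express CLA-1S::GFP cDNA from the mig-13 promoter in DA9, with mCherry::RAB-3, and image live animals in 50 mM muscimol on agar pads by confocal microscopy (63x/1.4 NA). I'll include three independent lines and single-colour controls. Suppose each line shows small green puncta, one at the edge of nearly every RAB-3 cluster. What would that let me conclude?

RAB-3 marks the synaptic vesicle cloud, and the active zone occupies a smaller patch at its margin. One small punctum beside each cluster is therefore the pattern expected of an active zone protein.

The fusion differs from native CLA-1S in carrying GFP near its PDZ and C2 domains and in being expressed from a heterologous promoter. All three lines share these features, so their agreement does not cancel either effect. However, an obstructed targeting region would usually give diffuse protein, and overexpression would tend to give spillover or irregular aggregates. To mislead here, they would have to create a new, precise site at nearly every synapse, which is unlikely. A PDZ domain also does not need its own protein's C terminus to be free in order to bind partners.

The green and red channels differ optically, and chromatic displacement does not cancel merely because both come from one animal. Single-colour controls test bleed-through but not registration. With a well-corrected objective, lateral error is roughly 0.1 µm or less, whereas moving a central punctum to the edge of a roughly micrometre-wide cluster requires several times that. Such an error would also follow the image axes regardless of the worm's orientation. Multicolour beads provide an easy check, and muscimol immobilization should keep movement between channels small.

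The result would support the conclusion that CLA-1S::GFP concentrates in a discrete presynaptic subdomain beside the vesicle cluster in DA9, most likely the active zone. The strains are worth building as planned. Colocalization with UNC-10, ELKS-1 or SYD-2 would establish that identity directly, since confocal position alone cannot cleanly separate the active zone from its immediate surroundings. An N-terminal fusion is optional confirmation, while claims about endogenous expression in DA9 or a role in clustering vesicles would need other experiments.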